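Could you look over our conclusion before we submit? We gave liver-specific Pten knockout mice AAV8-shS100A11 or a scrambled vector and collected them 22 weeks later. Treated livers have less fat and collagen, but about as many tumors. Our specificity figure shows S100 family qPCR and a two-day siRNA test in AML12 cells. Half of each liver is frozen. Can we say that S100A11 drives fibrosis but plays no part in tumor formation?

Neither claim is safe yet. Prolonged S100A11 silencing can lower liver S100A10 protein, which both of your checks can miss. Losing S100A10 lessens fibrosis and encourages tumors in fatty liver, so it could explain some of your collagen result and cancel a drop in tumor count. The depletion is documented in only one model and masking is unproven, so test your own tissue.

1. Measure both paralogs by western blot, with specific antibodies, and by RT-qPCR in seven or eight livers per arm. Express normalized values relative to scrambled controls, and include earlier samples if available, because knockdown wanes.
2. If S100A10 is down, add mice with a comparable knockdown of S100A10 alone. Published results conflict on whether this improves or worsens steatosis, so determine and report the direction in your colony.
3. Test attribution by restoring S100A10 to normal during knockdown and by trying another hairpin. Subtracting one group's effect from another's is unreliable.
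4. Analyze tumor volume apart from count.

Meanwhile, describe your findings as effects of the vector treatment.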